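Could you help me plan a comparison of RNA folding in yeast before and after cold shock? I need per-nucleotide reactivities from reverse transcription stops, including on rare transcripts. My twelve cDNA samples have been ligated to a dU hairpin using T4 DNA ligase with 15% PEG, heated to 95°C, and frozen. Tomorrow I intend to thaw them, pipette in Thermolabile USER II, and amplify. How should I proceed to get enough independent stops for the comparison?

Put every thawed ligation through a silica column that binds short single strands before adding USER II. Otherwise, roughly 90% of your product will stay closed and amplify poorly, leaving rare transcripts with too few independent stops. Good cutting of free adapter would not rule this out.

Load each reaction diluted to 50 µL and recover it in 16 µL water. Digest with 2 µL USER II (1 U/µL) and 2 µL 10× CutSmart for 15 minutes at 37°C, then clean up again. Expect about eightfold more template despite small column losses. Stem-positioned dU cleaves best.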